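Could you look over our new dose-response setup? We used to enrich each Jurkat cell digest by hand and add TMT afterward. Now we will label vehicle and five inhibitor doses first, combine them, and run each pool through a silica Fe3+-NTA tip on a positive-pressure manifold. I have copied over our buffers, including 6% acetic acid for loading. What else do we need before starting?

Reversing the order matters most. Your resin previously saw untagged phosphopeptides, whereas tagged ones can wash straight through in 6% acid. Switch equilibration and loading to 0.5% acetic acid, roughly pH 3, with no acetonitrile.

Your dose curves won't expose the loss, because it affects every dose alike. Recovery on your manifold is unknown, so run one labeled pool in both buffers. Collect everything unbound, including washes, then dry, desalt and recapture it at 0.5%. For each peptide, divide the first eluate's area by both eluates' sum, and regard that recovery as optimistic.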